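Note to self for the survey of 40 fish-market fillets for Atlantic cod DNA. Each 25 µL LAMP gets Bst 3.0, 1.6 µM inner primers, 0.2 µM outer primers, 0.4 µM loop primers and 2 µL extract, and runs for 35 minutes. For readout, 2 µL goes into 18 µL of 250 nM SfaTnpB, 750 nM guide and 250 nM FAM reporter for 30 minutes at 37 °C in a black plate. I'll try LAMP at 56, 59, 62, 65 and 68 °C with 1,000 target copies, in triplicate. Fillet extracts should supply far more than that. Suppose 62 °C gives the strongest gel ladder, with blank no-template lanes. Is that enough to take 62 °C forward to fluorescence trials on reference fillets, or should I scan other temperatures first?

A ladder tells us that something amplified, so we first ask whether it came from the target. Bst 3.0 can build ladders from primers alone, but our no-template lanes are blank, which argues against that here. We have also tested in triplicate on both sides of 62 °C. The true optimum might lie a degree or two away, and endpoint brightness is only a rough ranking, but finer tuning would matter mainly near the detection limit. We expect the fillets to supply far more than the 1,000 copies that already work.

Next we move 2 µL into 18 µL of detection mix. Could the best LAMP temperature be wrong for SfaTnpB? In a single tube it could, but here the nuclease works separately at 37 °C and never experiences it. The LAMP buffer is diluted tenfold, and its starting composition is the same whichever temperature we choose. Some active polymerase may come along, but that too applies across the series.

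The guide must then find its site beside the required adjacent motif. LAMP products contain both double-stranded stems and single-stranded loops, so abundant DNA does not guarantee strong reporter cleavage. However, where the site falls is set by primer and guide design, and another temperature scan would not move it. The fluorescence trial tests this directly. Likewise, inhibition by fillet extract and recognition of related fish are questions that reference fillets can answer and further gels of clean target cannot.

Finally, the product can go somewhere other than the plate. We open tubes full of amplicon for both the gel and the transfer, and any that reaches a later LAMP could make another species look like cod. The blank lanes give no sign of that so far, but the risk grows with each run and is cheap to contain.

We can take 62 °C into the reference fillet trials with good confidence and no further scan. Open finished reactions well away from extraction and setup, using separate pipettes, and carry a no-template control through to fluorescence in each run.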